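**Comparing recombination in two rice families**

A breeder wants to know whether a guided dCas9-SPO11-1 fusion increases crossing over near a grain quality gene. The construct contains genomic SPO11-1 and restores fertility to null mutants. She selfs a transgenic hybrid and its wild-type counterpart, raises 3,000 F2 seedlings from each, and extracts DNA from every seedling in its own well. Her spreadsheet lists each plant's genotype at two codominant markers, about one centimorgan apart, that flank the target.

First consider how the recombinants were identified. When pollen nuclei are typed in digital PCR partitions, shared partitions and missed allele signals can create false recombinants as often as meiosis creates real ones. Such assays need mixed parental pollen to measure a background for subtraction. Here, each genotype comes from abundant DNA of one plant that can be sampled again. The pollen background does not arise, and the ordinary direct comparison is right.

1. Check the marker calls against parental and F1 DNA. Repeat ambiguous samples, and let N be the number of plants in a family scored at both markers.

2. Count recombinant chromosomes. A plant homozygous at one marker and heterozygous at the other contributes one. A plant homozygous for opposite parents at the two markers contributes two. Score all others as zero, since double heterozygotes carrying two recombinant chromosomes are negligible at this distance.

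3. Confirm the recombinants from fresh leaf samples, as in routine mapping, and call the chromosome total R.

4. Calculate r = R/(2N) for each family, because every seedling represents two meioses. Multiply by 100 for the approximate distance in centimorgans.

5. Calculate the fold change F = r₁/r₀, where 1 denotes the transgenic family and 0 the control. Subtract nothing.

6. For rare recombinants, the standard error of ln F is approximately s = √(1/R₁ + 1/R₀). The 95% interval runs from F × exp(−1.96s) to F × exp(1.96s). An interval wholly above one supports an increase in this line.

7. Retest descendants that remain heterozygous across the region, including siblings with the fusion but no guides, to see whether the effect is inherited and depends on targeting.

A fusion that restores fertility may still leave local recombination unchanged. Evidence for stimulation is thin and differs among laboratories, so check independent transformation events before relying on it for breeding.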